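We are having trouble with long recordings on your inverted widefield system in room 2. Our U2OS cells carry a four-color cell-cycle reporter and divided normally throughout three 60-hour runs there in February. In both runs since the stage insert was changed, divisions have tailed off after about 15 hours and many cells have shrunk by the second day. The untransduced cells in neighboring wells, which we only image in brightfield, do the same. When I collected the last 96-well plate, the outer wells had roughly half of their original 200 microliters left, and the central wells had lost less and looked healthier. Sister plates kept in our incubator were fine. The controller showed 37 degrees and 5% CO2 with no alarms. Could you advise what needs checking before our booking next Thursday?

My best bet is evaporation, because the new insert has left the chamber poorly sealed or humidified. Losing half the volume roughly doubles the osmolality, which is enough to stop division and shrink cells. The healthier central wells fit, and your brightfield controls and sister plates argue against phototoxicity, the reporter or the culture itself.

The first things to check are that the insert and chamber lid sit flush, the gasket is present and unused openings are plugged. The humidifier bottle should be filled with sterile water, warm and bubbling, with its outlet connected to the chamber and no condensate blocking the tubing. Gas flow should match February's setting, since excess flow dries plates.

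The same change could also have affected temperature or CO2, because the controller does not measure conditions in your wells. A displaced sensor can cause overheating, so put a fine probe in central and edge wells, then reposition or recalibrate the sensor if they are more than about half a degree off. Phenol red medium turning purple within a few hours suggests escaping CO2 and a seal that needs fixing.

By Monday, run a dummy plate for 24 hours with 200 microliters per well and your usual lid and stage movements. Weigh it before and after, and compare edge and central volumes. Aim for no more than about 2% loss per day. If it passes, follow with spare cells for 24 to 48 hours to confirm that divisions continue well past 15 hours.

For Thursday, use the inner 60 wells, fill the outer ones and any reservoirs with sterile water or PBS, and equilibrate the chamber for two hours. An optically clear, gas-permeable seal designed to retain moisture also helps. If the test still fails, the old insert should go back in for your booking. I would exclude both affected runs from cell-cycle timing, including the early hours, when the medium was already concentrating.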